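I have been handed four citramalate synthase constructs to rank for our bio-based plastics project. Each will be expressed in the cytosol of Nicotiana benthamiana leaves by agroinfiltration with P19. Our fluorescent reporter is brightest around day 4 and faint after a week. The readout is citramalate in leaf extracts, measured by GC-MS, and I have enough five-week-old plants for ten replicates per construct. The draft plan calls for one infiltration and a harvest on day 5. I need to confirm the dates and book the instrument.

My first question is whether there will be enough product by day 5. I remember that this goes wrong with cytosolic poly-3-hydroxybutyrate (PHB). That polymer builds up so slowly that leaves can contain nothing detectable while the reporter is at its brightest, and every construct then looks inactive. For PHB, I would infiltrate the same areas again on day 5 and collect them on day 13.

My product, however, is citramalate. It is a soluble acid made in one enzymatic step from pyruvate and acetyl-CoA, and it can be measured by day 5. The project concerns plastics, but I am not waiting for any polymer to form in the leaf. I have no reason to add a second infiltration and eight more days.

I will keep the draft plan. I will match the culture densities, infiltrate once, include controls without the synthase, and weigh and freeze the tissue on day 5. After the routine check that my reference construct exceeds the controls and the quantification limit, I will rank the four by citramalate per gram of leaf.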